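A backup can make a working component appear idle, because the outcome survives its removal.

Vinculin, a cell adhesion protein, has two internal catches keeping it folded. Releasing one does not let it gather into droplets with its partner talin, since the second still holds. The first catch's importance emerges when both are released.

Non-replicating HIV particles ordinarily need a stabilising molecule, IP6, to make DNA once opened. When only lightly permeabilised, they carry on without the supplement, perhaps because residual membrane steadies their cores.

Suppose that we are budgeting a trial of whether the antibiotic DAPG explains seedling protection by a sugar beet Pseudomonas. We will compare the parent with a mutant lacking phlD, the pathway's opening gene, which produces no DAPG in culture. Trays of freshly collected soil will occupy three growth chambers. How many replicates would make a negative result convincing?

Seedling survival reports the end of a pathway blocked only at its beginning, so compensation would pass unseen.

- **The loss:** Homemade phloroglucinol, DAPG's precursor, corresponds to one catch or to IP6.
- **The backup:** Environmental phloroglucinol, processed by PhlABC, corresponds to the second catch or the membrane.
- **The error:** Protection continues, and DAPG is wrongly dismissed.

Such borrowing is likely in P. protegens, and needs testing in this isolate. More trays would only measure a misleading similarity more precisely.

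No number of replicates lets the phlD deletion alone exclude DAPG. First make an in-frame deletion of downstream phlA in the same parent. Assay DAPG from all three strains with and without a non-inhibitory dose of phloroglucinol, trying 50 µg/mL in agar. Feeding should rescue the phlD mutant but not the phlA mutant. Then pilot all three in every chamber, and size the trial to detect the smallest worthwhile difference between the parent and the phlA mutant.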